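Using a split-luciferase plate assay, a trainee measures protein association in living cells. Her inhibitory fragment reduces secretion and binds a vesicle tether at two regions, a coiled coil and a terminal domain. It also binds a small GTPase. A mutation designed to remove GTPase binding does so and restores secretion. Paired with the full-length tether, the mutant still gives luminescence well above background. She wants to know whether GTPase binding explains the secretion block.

**1. What does the light leave unresolved?**

It does not show that both tether contacts survive. One may bring the luciferase halves together, just as one can sustain a pull-down. So far, she knows only that inhibition depends on the mutated residue.

**2. Which wells should she add?**

She should pair wild-type and mutant fragments with full-length tether and with tethers lacking each region separately. The fragments must match those in the secretion assay. She should check expression and include a nonbinding partner. Wild type must give a signal with a deletion for that comparison to be informative, since deletions can alter folding or tag geometry.

**3. How should she interpret them?**

If both contacts survive individually, a requirement for GTPase binding is supported. If one disappears, that contact, GTPase binding or both may be required. She can then disable each contact and test truncations, measuring binding and secretion together. She can also ask whether a functional tether lacking the suspected region escapes inhibition, while checking another route that uses the GTPase for general disruption.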